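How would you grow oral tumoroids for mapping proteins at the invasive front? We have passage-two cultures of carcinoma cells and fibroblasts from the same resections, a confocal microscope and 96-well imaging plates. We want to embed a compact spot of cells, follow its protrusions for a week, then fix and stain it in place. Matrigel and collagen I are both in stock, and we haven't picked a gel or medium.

Best answer. Your map depends on everything keeping its position, yet the sample includes cells that can rearrange their surroundings. When such cells get hold of a fibrous network, they tend to draw it towards themselves, carrying their neighbours along.

The obvious way to get a good front is to add collagen, but this activates the fibroblasts, which tug on it, probably via integrins. Protrusions could be squashed back into the core, so you might assign edge proteins to the interior, or have no front left to stain.

With densely seeded cultures like these, collagen can contract the gel to destruction by roughly day five, so omit it and let the medium induce invasion. Set 30 µL of pure 4 mg/mL Matrigel per well for two hours. Add another 10 µL and, before that sets, inject 5,000 cells in 5 µL into its centre.

Ordinary serum medium will give you small, non-invasive structures in this gel. Feed instead with one part complete Endothelial Cell Growth Medium 2 to one part medium collected from cancer-associated fibroblasts at 80–90% confluence, spun and filtered at 0.22 µm. Inspect the gel margins from day five until you fix.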